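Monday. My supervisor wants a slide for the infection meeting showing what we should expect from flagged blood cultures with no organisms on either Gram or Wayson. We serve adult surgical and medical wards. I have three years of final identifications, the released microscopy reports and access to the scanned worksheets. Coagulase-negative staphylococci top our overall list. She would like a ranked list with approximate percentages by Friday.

First I must split every organism group by the step at which it became visible: initial Gram (G), Wayson only (W), or never (M). Copying our overall ranking would assume that all groups are equally easy to miss. In fact staphylococci seldom get past both smears, and Wayson picks up most overlooked Gram-negatives but few overlooked yeasts.

I'll take the readings from the worksheets, because a released Gram result may have been revised after someone saw the Wayson. Quality control bottles come out, and Candida albicans gets its own row.

For each row I need W/(W+M) for rescue, M/(G+W+M) for escaping both stains, and M divided by total M for the slide. Rescued, missed and no-growth cultures should together equal all our initially negative smears. I'll show no growth separately, since it will probably be the commonest outcome.

Among those that grow, I expect roughly half to be yeasts, chiefly C. albicans. That expectation has only single-centre support, so our counts will decide. If confidence intervals leave the order unclear, I'll request older worksheets.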